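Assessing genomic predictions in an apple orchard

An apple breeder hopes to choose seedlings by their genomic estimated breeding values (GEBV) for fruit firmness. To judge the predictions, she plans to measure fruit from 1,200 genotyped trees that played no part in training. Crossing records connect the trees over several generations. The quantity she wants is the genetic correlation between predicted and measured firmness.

Because a GEBV adds up marker effects, it seems natural to give it no residual. In beef cattle with imputed genotypes and recorded pedigrees, however, its estimated heritability can be as low as about 0.4. The position in apples is unsettled, so the breeder should presume neither full heritability nor a shortfall. Two extra parameters let her measure it.

She first removes trees that do not match their recorded parents and builds a relationship matrix from at least three ancestral generations where available. She pre-adjusts firmness, drops single-record contemporary groups, and fits bivariate REML with a mean for GEBV and contemporary group for firmness. Alongside the additive variances and covariance, she estimates both residual variances and, since each tree supplies both values, the residual covariance.

GEBV heritability is its additive variance divided by its additive plus residual variance. A value clearly below 1 calls for examining parentage, sample labels, any imputation and relatedness before assigning blame. She should report this heritability next to the genetic correlation from the same fit, giving standard errors for both.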